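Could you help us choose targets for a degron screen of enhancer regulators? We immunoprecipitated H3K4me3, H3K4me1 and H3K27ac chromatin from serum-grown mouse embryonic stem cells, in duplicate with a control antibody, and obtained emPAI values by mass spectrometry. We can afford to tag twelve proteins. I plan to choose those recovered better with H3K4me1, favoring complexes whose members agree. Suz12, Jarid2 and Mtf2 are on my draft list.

That shortlist could spend a quarter of your budget on proteins that mainly bind around repressed promoters. Suz12, Jarid2 and Mtf2 belong to PRC2, which covers broad regions around bivalent promoters. A pulldown reads the marks along that entire stretch, where H3K4me3 and H3K4me1 can be similarly low. Expect nearly equal scores, with just enough lean toward H3K4me1 to produce a false enhancer label. Members of the complex share that chromatin, so they also share the error.

Rebuild the list before ordering constructs.

1. Take the mean of your duplicates and require at least fivefold enrichment over the control.
2. Assign a tentative class from whichever methylation mark scores higher, retaining the H3K4me3/H3K4me1 ratio.
3. Look up all PRC1 and PRC2 members and mark their classes unreliable. Include PRC1 members that land on the promoter side. None should earn an enhancer slot from these scores, because they may be binding around repressed promoters. Hold other close calls as ambiguous. This step changes your spending most.
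4. Calculate emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] for candidates detected at about 0.1 or above. Use it as a rough activity ranking. Low activity with balanced methylation scores suggests repressed promoters but cannot establish them.
5. Gather available ChIP-seq, correlate each protein's binned coverage with each mark, and view both marks across its domains and several kilobases beyond. Define "too close" from the margins of incorrect calls, and tabulate promoter and enhancer accuracy both including and excluding Polycomb. Support for this bias comes from a single line and protocol, so there is no standard cutoff to borrow.

Then choose your twelve from unflagged proteins with a clear H3K4me1 lead, favoring higher activity values if you want active enhancers. Include promoter readouts in the screen, because real enhancer binders often occupy promoters too.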